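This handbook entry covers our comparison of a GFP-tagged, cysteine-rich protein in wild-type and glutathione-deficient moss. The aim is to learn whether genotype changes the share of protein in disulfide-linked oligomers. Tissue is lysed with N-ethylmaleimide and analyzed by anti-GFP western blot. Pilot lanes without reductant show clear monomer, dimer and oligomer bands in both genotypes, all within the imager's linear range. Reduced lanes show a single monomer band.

Use ordinary paired non-reduced and reduced lanes for this construct. Cysteine-rich proteins need a graded reductant series when every non-reduced sample runs almost wholly as oligomer, because additional crosslinks then have no visible effect. Here both genotypes already contain measurable monomer alongside oligomer. The fraction can move in either direction, so it can be compared directly.

1. Harvest independent cultures of each genotype at the same age. Separate preparations reveal the biological variation against which a difference must be judged.
2. Lyse without reductant, using the same N-ethylmaleimide concentration as in the pilot. Unblocked thiols can form disulfides during extraction and inflate the oligomer signal.
3. Divide each lysate between non-reducing SDS buffer and the pilot's reducing buffer. The first supplies the comparison, while the second confirms that the larger species depend on disulfides.
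4. Give all aliquots the same protein concentration, time in buffer and heat treatment. Consistent preparation keeps handling differences from being attributed to genotype.
5. Load the genotypes next to each other, with a ladder. Place reductant-free extract from untagged moss between the non-reduced and reduced groups, where it both checks antibody specificity and buffers against diffusing reductant. Use spare lanes for replicates.
6. Transfer the gel intact, wells included, and image within the linear range. Trimming the top can discard the largest species, and overexposure distorts ratios.
7. Compute oligomer/(monomer + dimer + oligomer) for every non-reduced lane, and compare genotypes across preparations. Taking the ratio within a lane compensates for modest loading differences.
8. Estimate total expression from the reduced lanes, normalized to total protein. This is valid because the oligomers collapse completely to monomer.

Report the values as oligomer fractions in thiol-blocked extracts, since they may differ from those in living moss. Repeat the pilot whenever the tag or extraction procedure changes, because either can alter how much monomer remains visible.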